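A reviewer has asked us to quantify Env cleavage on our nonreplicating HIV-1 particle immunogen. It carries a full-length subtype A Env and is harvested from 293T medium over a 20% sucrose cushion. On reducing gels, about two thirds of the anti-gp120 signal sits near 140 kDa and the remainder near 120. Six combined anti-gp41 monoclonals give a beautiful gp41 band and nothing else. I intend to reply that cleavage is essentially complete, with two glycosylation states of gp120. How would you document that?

Hold that reply, because your larger band is probably uncleaved gp160. Precursor can migrate near 140 kDa, and antibodies that stain free gp41 beautifully can fail to reveal it. Combining six offers no guarantee. If that is happening here, cleavage is nearer one third than complete. I would proceed as follows.

1. Give priority to a blot for the membrane-proximal external region (MPER). Check your Env for the 2F5 epitope, choosing another MPER antibody if it is missing. Run your sample beside particles lacking Env and a comparable quantity of authentic gp160, and apply 2F5 at 2 µg/ml. Look for specific staining at 140 kDa with none at 120. A faint band counts in favor of precursor. A blank can be interpreted only if the authentic gp160 is detected.

2. Remove the N-linked glycans. Denature and reduce an aliquot, treat it with PNGase F, and detect with anti-gp120. Your glycoform explanation predicts convergence near 60 kDa, whereas a mixture predicts products near 60 and 90. Make sure that longer digestion leaves the pattern unchanged. Avoid Endo H, which can put both species around 90 kDa.

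3. Add lectin blots at about 2 µg/ml. GNA binds mannose and should prefer immature precursor. AAL binds fucose and often prefers the lower band, although it may stain both. These results are supporting evidence only.

4. With identities settled, measure an unsaturated anti-gp120 image, subtract background, and divide the lower band by the sum of both. Leave the gp41 signals out. Shedding, transfer and antibody binding make this an estimate.

If the checks agree, tell the reviewer that the preparation contains cleaved and uncleaved Env. Until then, write "gp120 and putative gp160." The cocktail problem has been seen with only one clone, and weak MPER staining falls short of proof. Also mention that vesicles pellet through sucrose, so some precursor may lie outside your particles.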